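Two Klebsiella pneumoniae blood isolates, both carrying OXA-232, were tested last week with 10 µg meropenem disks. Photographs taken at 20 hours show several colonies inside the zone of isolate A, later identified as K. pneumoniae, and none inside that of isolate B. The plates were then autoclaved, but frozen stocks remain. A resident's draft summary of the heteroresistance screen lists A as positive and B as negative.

Question 1. Which entry needs changing?

Answer. B must become "undetermined". OXA-232 is an OXA-48-like enzyme, and such producers may look clean at 20 hours yet show colonies by 40. The photograph cannot distinguish absent survivors from slow ones. A stands, since colonies at either time count.

Question 2. How can the resident resolve B?

Answer. He should revive it and repeat the test on Mueller–Hinton agar at 37 °C, measuring and photographing at 18–20 hours, then incubating the same plate to 40 hours. Discrete colonies of the same species within the zone make B positive. Only a zone that remains bare earns "screen-negative". Susceptibility is still categorized from the earlier diameter.

Question 3. What would make late colonies believable?

Answer. A susceptible strain held equally long must keep a clear zone, which weighs against simple drug decay. Otherwise, the run needs repeating. A colony-free zone around 10 µg meropenem plus 5 µg avibactam would point to enzyme-dependent growth. Late colonies are not well validated as proof of heteroresistance, so he should promptly compare their minimum inhibitory concentrations with the parent's and run population analysis profiling.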